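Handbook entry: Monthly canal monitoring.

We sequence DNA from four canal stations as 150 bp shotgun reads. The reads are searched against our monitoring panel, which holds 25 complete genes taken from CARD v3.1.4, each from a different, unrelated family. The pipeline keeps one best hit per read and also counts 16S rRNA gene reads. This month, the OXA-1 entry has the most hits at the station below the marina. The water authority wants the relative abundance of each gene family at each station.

A hurried table of raw counts would overstate long genes and deeply sequenced stations. These counts need normalizing, but the best-hit assignments can be used as they stand.

Best hits mislead when several references share the same sequence. The full CARD v3.1.4 release, for example, includes OXA-33 and OXA-140, which are shortened copies of OXA-4. One gene then appears under several names, and it has to be traced to the full-length allele and confirmed by assembly. Our panel has only one complete gene per family, so there are no duplicates competing for reads. The request is also for families. Follow the usual procedure.

1. Apply the same read quality, identity and alignment length cutoffs as in previous months. Changing them would alter the counts even if the canal had not changed.
2. Total the best hits for each panel entry, counting every read once. Each entry stands for a separate family, so nothing needs merging.
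3. Divide each total by the length of its reference in base pairs. A longer gene collects more reads at the same copy number.
4. Divide the station's 16S read count by the 16S gene length. This provides a baseline for the amount of bacterial DNA sequenced.
5. Calculate copies per 16S rRNA gene as (gene reads / gene length) / (16S reads / 16S length). This ratio lets you compare stations sequenced to different depths.
6. Report one value per family and station, along with the panel version and cutoffs, so that others can repeat the calculation. Label the marina result "OXA-1 family," since that is the level the panel measures.

The table is then ready to send, and no assembly is required.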